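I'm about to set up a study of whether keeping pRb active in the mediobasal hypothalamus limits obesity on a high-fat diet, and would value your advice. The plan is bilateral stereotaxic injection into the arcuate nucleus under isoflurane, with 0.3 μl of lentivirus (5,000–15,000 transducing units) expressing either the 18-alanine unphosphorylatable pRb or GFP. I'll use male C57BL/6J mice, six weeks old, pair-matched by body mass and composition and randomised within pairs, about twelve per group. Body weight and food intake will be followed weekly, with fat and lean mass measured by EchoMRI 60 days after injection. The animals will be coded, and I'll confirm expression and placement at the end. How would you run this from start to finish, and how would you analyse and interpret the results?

Six-week-old mice are still growing quickly, so my first thought is whether uneven growth could pass for protection. It would have to differ systematically between groups, and yours are the same age, matched and randomised within pairs. Ordinary growth therefore adds scatter without favouring either virus, and EchoMRI separates fat from lean gain. I'd keep the starting age.

With animal approval in place, acclimatise the mice for a week, record baseline weight and composition, then pair and randomise. Check your coordinates with dye in a few mice of the same age. Use coded, titre-matched viruses and operate on each pair in one session, alternating the order. Inject slowly, leave the needle for five to ten minutes, and provide warmth and analgesia.

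Start everyone on the high-fat diet on the same postoperative day, after about a week of recovery. House the groups identically, remembering that the cage is the unit for intake if mice share. Record weight and food weekly, allowing for spillage, and scan at a consistent time on day 60. Then confirm expression and placement blind, using exclusion rules written beforehand.

Make day-60 fat mass the primary outcome, and report the mean within-pair difference with its 95% confidence interval and a paired t-test. Analyse weight with a mixed model containing treatment, time and their interaction, with mouse and pair as random effects. Lean mass and cumulative intake are secondary outcomes. Twelve pairs give roughly 80% power for a difference of 0.9 standard deviations of the paired differences, so a null result would leave smaller effects open.

Run it as planned. If the pRb mice gain less fat with similar lean mass, conclude that unphosphorylatable pRb in the mediobasal hypothalamus limits diet-induced obesity in these males, with lower intake pointing to feeding, and similar intake making energy expenditure the next measurement.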